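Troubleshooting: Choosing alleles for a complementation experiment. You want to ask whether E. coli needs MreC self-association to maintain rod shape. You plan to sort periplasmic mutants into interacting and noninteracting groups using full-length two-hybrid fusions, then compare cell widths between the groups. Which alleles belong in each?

Likely difficulty. The interacting group may contain overlooked candidates. Certain MreC mutants retain wild-type signal with the anchor attached and lose it as isolated domains. If these make round cells, you could conclude prematurely that their shape defect is unrelated to self-association.

Correction. Sort the alleles using residues 33–367, expressed without a signal peptide and mutated in both the T18 and T25 fusions. Score BTH101 spots against wild-type and empty-vector pairs.

Verification. Cytoplasmic domains could go dark through degradation or misfolding, and immunoblotting catches only the former. Blot the negatives, then transfer them to full-length MreC whose single cysteine is L108C. Many mutants change phenotype in that background, so check first. Apply 200 µM bismaleimidoethane for 15 minutes on ice, quench with 28 mM β-mercaptoethanol, and compare dimer fractions with the cysteine-only control. Weak crosslinking means association may be lost or rearranged.

Assignment. Set aside degraded or conflicting alleles. Compare widths between stable, domain-negative mutants that crosslink poorly and mutants that stay positive in both two-hybrid formats.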